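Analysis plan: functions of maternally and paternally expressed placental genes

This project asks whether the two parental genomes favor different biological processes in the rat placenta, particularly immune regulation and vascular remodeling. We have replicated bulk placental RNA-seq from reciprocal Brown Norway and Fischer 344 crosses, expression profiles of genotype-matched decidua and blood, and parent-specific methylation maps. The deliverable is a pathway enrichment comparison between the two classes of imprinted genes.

Admit a novel maternal gene to the pathway analysis only after its bias has been shown in fetal cells. Maternal cells bordering invasive trophoblast travel with the placenta but are diluted in bulk decidua, so their genes stay undercorrected even when the global ratio reaches 50:50. If they supply a fraction f of a biallelic gene's transcripts, its maternal share is (1 + f)/2 in both crosses. Their immune and vascular functions could thus create the very enrichment we are testing.

1. Score each autosomal gene as the Brown Norway allele's share when inherited maternally minus its share when inherited paternally.
2. Compute r as decidual expression divided by placental expression. Estimate contamination c from expected biallelic genes, whose scores approximate c × r, and subtract c × r from all scores.
3. Keep significant, replicated absolute scores of at least 0.4. Remove genes with r above 3 and novel candidates enriched in blood. Retest novel maternal candidates with the highest estimate of c and a cutoff of 0.7. Interface genes can pass all these filters.
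4. Compare survivors with validated imprinted genes. An overwhelmingly maternal set that rarely lies near parent-specific methylation suggests residual contamination, although some imprinting is independent of methylation.
5. Map candidate transcripts by in situ hybridization or spatial single-cell data. Signal in bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast is also positive.
6. Measure fetal bias in cultured trophoblast, in allele-resolved cells of verified fetal genotype, or after embryo transfer into genetically distinguishable mothers.

Run enrichment on validated genes, passing paternal calls, which contamination cannot create, and directly confirmed maternal calls. List the remainder separately as maternally biased in tissue, owing to either interface cells or imprinting, with trophoblast allelic usage unresolved.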